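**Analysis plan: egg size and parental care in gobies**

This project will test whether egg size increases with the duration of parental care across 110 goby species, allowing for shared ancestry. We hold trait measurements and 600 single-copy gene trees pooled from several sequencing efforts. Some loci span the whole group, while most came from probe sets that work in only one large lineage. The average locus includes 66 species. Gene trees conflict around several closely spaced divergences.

The regression inherits errors in the phylogeny, so we will first record both the fraction and the distribution of species absent from each locus.

Our average of 40% missing would ordinarily suggest hybrid weighted ASTRAL, which surpasses ASTRAL-III at 20–60% random absence. Scattered gaps of about 80% can reverse that ranking, and would require Asteroid and unweighted ASTER beside ASTRAL-III, itself fragile above 90%. Our gaps, however, follow clades. That pattern degrades both ASTRAL-III and weighted ASTRAL, so our primary method will be support-weighted ASTRID.

We will retain weak branches and convert each aBayes support s to (3s − 1)/2. The method sums supports along the path between two species, with terminal branches counting as one. It averages over genes containing both, imputes unobserved pairs, and builds a balanced minimum evolution tree.

Its accuracy with this pattern is unestablished beyond about 45% missing. If filtering takes us further, we will compare methods on simulations carrying our own gaps. After fitting branch lengths, we will run the regression on this tree and both ASTRAL alternatives, reporting any change in conclusion.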